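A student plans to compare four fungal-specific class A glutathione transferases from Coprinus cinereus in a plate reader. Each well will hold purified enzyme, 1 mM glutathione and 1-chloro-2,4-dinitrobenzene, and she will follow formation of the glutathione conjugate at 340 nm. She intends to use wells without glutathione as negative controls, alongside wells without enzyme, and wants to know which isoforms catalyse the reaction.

The product being measured contains glutathione.

**1. When can glutathione-free wells hold real activity?**

They can with the ester 4-methylumbelliferyl acetate. These enzymes cleave it slowly unaided, and glutathione leaves some isoforms undetectable, so both conditions need scoring against separate blanks.

**2. Does that affect her controls?**

It does not. No conjugate can form without glutathione, so those wells are valid negatives.

**3. How should she score the plate?**

She should proceed as planned, subtract the enzyme-free rate measured with glutathione, and count isoforms clearly above that background as active.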